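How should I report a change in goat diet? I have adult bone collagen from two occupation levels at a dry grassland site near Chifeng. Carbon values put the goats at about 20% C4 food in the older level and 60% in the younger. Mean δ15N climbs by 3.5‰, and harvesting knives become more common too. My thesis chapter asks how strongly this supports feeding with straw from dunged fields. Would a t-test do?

A t-test against zero assumes that unmanaged goats would show no nitrogen change. Yet goats switching to wild C4 herbs can gain δ15N anyway, because those plants may be enriched relative to C3 herbs on the same ground. Test the excess over that expectation:

Excess = 3.5‰ − D × (0.60 − 0.20).

Here D is wild C4 minus wild C3 δ15N. A reasonable regional default is 2.3‰, leaving about 2.6‰. Species choice matters greatly: 1‰ for grassy forage leaves 3.1‰, while 5‰ for amaranth-rich forage leaves 1.5‰. Include zero and a negative D too.

If the plants' nitrogen concentrations, N4 and N3, differ, replace each fraction f with f × N4 / (f × N4 + (1 − f) × N3). Then build an interval that includes uncertainty in D, both diets and both means.

If it stays above zero, report manuring as one possible cause of the excess, beside drier conditions, dung on pasture and physiological stress. Not every lab finds this offset, so check it using wild herbivores from your levels, and measure any charred crops.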